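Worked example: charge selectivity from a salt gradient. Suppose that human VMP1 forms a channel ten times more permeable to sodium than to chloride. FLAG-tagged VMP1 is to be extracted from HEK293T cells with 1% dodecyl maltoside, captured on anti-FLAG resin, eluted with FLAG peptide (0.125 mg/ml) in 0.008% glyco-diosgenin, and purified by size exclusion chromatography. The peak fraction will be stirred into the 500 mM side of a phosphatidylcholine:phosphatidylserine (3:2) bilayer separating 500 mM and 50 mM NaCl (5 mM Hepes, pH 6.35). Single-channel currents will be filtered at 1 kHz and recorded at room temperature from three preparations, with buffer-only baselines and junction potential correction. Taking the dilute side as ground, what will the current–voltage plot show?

I first ask what the protein fraction contains that a buffer-only baseline lacks. FLAG peptide is one candidate, but it is about 1 kDa, very hydrophilic and net negative. Size exclusion should separate it well from VMP1 in its micelle, and stirring into the chamber dilutes it further. To mislead me, the remaining traces would have to form discrete pores in a negatively charged bilayer that repels them. That is implausible, as is pore formation by the attached tag. Detergent travelling with the protein could cause leaks, but so little diluted glyco-diosgenin is unlikely to give reproducible, selective steps.

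Next I wonder whether the two sides really cancel. Phosphatidylserine attracts sodium more strongly on the dilute side, where screening is weaker, which could influence apparent selectivity. That matters when comparing lipid mixtures, but here I take the tenfold preference as applying in this bilayer. Activity coefficients also differ, roughly 0.68 at 500 mM and 0.82 at 50 mM, but this shifts the answer by only a few millivolts.

With the dilute side grounded, the Goldman–Hodgkin–Katz equation gives 25.7 mV × ln[(10 × 50 + 500)/(10 × 500 + 50)], or about −42 mV, and roughly −39 mV using activities.

I therefore expect the open-channel plot to cross zero near −40 mV, short of the ideal sodium potential of about −54 mV using activities. At 0 mV, positive current will flow from the concentrated to the dilute side, and the curve may steepen at positive voltages because more sodium is available to carry it.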